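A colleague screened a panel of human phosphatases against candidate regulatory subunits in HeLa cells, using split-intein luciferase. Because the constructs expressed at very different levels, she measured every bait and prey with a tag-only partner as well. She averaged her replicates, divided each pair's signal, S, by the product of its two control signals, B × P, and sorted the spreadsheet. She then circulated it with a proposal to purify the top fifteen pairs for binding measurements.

The controls are the right ones, but I would postpone purification. The ratio is fair only if non-binding pairs have a log-log slope of one against B × P, and nothing here establishes that. The slope can be considerably shallower. Division then rewards pairs for having small denominators and buries well-expressed binders, leaving little gain over unprocessed luminescence.

The main thing missing is a set of negatives. She should repeat the run with dozens of implausible pairings, using partners from outside phosphatase signaling and matching the candidates' spread of B × P. Known binders and all tag-only controls belong in that run too. She should fit log S = α + β·log(B × P) to the implausible pairings only, as too many of her candidates may interact to serve as a baseline.

The sheet should then be sorted by log S − α − β·log(B × P), with the negatives' 95th percentile as a threshold. If negatives left out of the fit score near zero throughout the range, she can choose her fifteen from that new order.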